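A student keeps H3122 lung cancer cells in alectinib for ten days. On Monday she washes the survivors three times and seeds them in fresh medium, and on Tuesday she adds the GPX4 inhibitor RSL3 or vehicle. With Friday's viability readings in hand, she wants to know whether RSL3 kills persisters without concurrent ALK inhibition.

**Most people would first compare RSL3 with vehicle. Why is that insufficient?**

ALK can stay suppressed a day after alectinib is removed, so both groups may still be inhibited.

**What should she measure?**

Recovery timing is poorly established. She should blot phospho-ALK and total ALK in matched wells on Tuesday and Friday, against parental and on-drug cells. Phospho-ERK cannot substitute, because bypass signalling can restore it.

**What can she claim meanwhile?**

She can report any killing as occurring in inhibitor-free medium one day after washout, adding that ALK suppression may persist.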